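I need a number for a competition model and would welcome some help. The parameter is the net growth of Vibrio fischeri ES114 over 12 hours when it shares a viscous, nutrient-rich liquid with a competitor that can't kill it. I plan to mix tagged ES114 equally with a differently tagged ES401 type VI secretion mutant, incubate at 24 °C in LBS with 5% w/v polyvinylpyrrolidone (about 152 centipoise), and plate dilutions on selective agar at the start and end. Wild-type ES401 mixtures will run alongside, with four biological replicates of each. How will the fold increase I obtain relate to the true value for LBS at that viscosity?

Let's write the number as final ES114 CFU divided by starting ES114 CFU, and ask what could shift it.

First, could the polymer feed or inhibit the cells? We have 50 g/L, but its carbon backbone is not a realistic food for V. fischeri, and LBS is already rich. A grade this viscous has very long chains, so we are well below millimolar concentration, adding little osmotic stress beside the salt. Residual monomer or peroxide would have to change the final yield appreciably, which is unlikely for traces in a dense broth culture. Slower mixing and oxygen supply belong to the viscous condition we want to measure.

Second, could clumps make us undercount? Viscous medium can encourage aggregation, and a twofold error would require an average of two ES114 cells per colony. However, we aren't using a strain driven to overproduce biofilm matrix, so dilution and thorough mixing should disperse most loose aggregates.

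We should therefore expect the fold increase in the mutant mixture to approximate the true net growth, within ordinary plating error of roughly a few tens of percent. We can use it in the model for that inoculum and aeration, treating it as a 12-hour yield because the culture will probably have plateaued.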